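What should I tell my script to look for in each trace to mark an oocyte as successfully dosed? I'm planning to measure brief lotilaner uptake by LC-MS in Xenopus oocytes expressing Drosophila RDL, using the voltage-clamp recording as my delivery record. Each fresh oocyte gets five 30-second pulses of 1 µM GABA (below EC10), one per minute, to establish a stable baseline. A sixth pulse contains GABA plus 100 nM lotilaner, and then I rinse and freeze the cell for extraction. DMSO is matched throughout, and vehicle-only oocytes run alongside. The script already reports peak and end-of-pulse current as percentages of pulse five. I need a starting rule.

Lotilaner is an RDL antagonist, so the tempting rule is a fall in current during pulse six. Where does that expectation come from? Antagonism is usually measured with GABA near or above its EC50, with preincubation or repeated applications that let block develop. Here the drug gets one 30-second exposure at 100 nM, with most channels closed.

Must a dosed cell show a decrease under those conditions? Lotilaner is very lipophilic and acts within the transmembrane region, so it can accumulate in the oocyte before much inhibition appears. The peak may arrive before appreciable binding, and even the end current may barely move. Below EC10, current is also very sensitive to small changes in gating, and an allosteric ligand could transiently enhance it before block dominates. I cannot establish either the size or the direction of the early response from its label as an antagonist.

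Do the controls resolve this? Five baseline pulses reveal drift, and matched DMSO with vehicle oocytes accounts for solvent effects and ordinary variation in pulse six. They make a change interpretable, but cannot turn an unchanged trace into evidence of failed delivery. Even a threshold accepting both directions could discard properly exposed cells. Worse, keeping only responders could select for faster uptake and bias the quantity being measured by LC-MS.

What can the trace establish? GABA and lotilaner share a solution, so a sixth GABA response shows that solution reached the cell, provided the correct line was selected and primed to the outlet. Complete block from the very onset is unlikely without pretreatment.

Have the script mark an oocyte as dosed when its baseline is stable and a current clearly above holding noise begins at the expected time after a logged, full 30-second switch to the primed drug line. Keep the peak and end-of-pulse percentages as descriptive results against vehicle, and require no inhibition for inclusion.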